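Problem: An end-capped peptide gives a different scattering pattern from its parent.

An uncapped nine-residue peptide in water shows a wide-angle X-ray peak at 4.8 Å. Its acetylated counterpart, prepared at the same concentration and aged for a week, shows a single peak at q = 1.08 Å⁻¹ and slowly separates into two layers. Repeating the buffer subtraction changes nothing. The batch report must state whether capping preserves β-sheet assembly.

Possible cause: The sheets may have packed differently. An oblique arrangement can remove the 4.8 Å reflection while leaving the strand separation intact. The observed spacing, d = 2π/q = 5.8 Å, could come from stacked sheets, so do not reject that explanation for being under 8–12 Å.

Main check: Exchange out trifluoroacetate and collect an amide I infrared spectrum in D₂O. Reproduce the X-ray sample's concentration, acidity, counterion and week of aging. Look for a strong, narrow β-sheet band near 1620 cm⁻¹.

Further checks: Confirm fibrils with cryo-electron microscopy and small-angle scattering. Fit elliptical cylinders and calculate πab from the two semiaxes. A larger cross-section than the parent's, together with the phase separation, would support repacking.

Resolution: If the band and fibrils are present, state that capping preserves β-sheets but alters their packing. Label stacking as a proposal, since it is inferred by analogy and requires aligned-sample diffraction to verify. If the band is absent, investigate other conformations. Do not enter "no detectable β-sheet order" on the wide-angle pattern alone.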